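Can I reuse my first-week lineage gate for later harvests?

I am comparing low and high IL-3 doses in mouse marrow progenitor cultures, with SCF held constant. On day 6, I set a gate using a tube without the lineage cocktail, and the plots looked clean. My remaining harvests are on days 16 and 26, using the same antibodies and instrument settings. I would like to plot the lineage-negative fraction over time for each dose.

Best answer: Reset the gate for every dose and harvest using an otherwise fully stained tube in which matched isotype controls stand in for the lineage antibodies. Match the fluorochrome and concentration too, and put the line beyond the dim population, perhaps at the 99.5th percentile.

Your cultures are changing composition. Mast cells can be missing in week one, approach a fifth of the cells at two weeks, and form the majority by your last harvest. They stain weakly even with irrelevant antibodies. A fluorescence-minus-one (FMO) tube like yours cannot show this, even if freshly prepared, so your curve would drop too steeply, especially at whichever dose favors mast cells.

Also add heparin during Fc blocking, equally in the sample, FMO and isotype tubes. Use just enough to bring isotype background near the FMO without dulling real positives in fresh marrow. Include FcεRIα separately so you can split lineage-negative mast cells from the fraction containing progenitors.

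The percentile and titration are only practical suggestions. Check that fresh marrow positives clear your line, and keep one isotype tube heparin-free to see whether blocking helps.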